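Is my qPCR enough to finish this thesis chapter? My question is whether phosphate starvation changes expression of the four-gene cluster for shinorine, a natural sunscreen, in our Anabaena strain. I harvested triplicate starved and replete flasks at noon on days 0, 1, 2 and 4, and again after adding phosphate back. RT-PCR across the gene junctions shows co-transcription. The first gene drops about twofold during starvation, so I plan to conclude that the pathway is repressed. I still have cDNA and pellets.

Using the first gene as the operon's readout is the usual approach, but it assumes that the other three follow, when they could be unchanged or rising. Your junction products show that some transcripts span the genes. They leave internal promoters, premature termination and uneven decay entirely possible. The evidence for such divergence is limited, so check your own strain.

1. Amplify a region inside each of the four genes at all five harvests, and confirm efficiencies close to 100%.
2. Take ΔCq = target Cq − mean reference Cq, then log2 fold change = replete ΔCq − starved ΔCq. Plot four time courses with confidence intervals.
3. Extract the pellets and add shinorine per cell to the figure, remembering that it may trail the RNA.
4. Fit ΔCq ~ gene × treatment × day, with random effects for flask and RNA sample. Interactions containing both gene and treatment indicate divergence. One significant gene beside a nonsignificant one does not establish it.
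5. Recheck anything unexpected with a second amplicon.

If all four fall together, your conclusion stands. Otherwise, describe each gene and say which ones track shinorine.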